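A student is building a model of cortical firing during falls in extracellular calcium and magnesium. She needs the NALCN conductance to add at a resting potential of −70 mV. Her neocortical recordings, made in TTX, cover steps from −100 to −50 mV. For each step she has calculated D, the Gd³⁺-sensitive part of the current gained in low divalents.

**Why not use D(−70)?**

Low divalents can also recruit an outward current that Gd³⁺ blocks, hiding NALCN near rest. Evidence is limited, so check for reversal well below 0 mV.

**What should enter the model?**

Use g = D(−100)/(−100 mV), after confirming that D/V levels off there, where contamination appears smallest. The resting current is then 0.7 × D(−100).

**Is that the largest value worth simulating?**

No. This approximation assumes constant conductance. NALCN in cell lines can lose conductance when hyperpolarized, so the resting value could be substantially larger.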